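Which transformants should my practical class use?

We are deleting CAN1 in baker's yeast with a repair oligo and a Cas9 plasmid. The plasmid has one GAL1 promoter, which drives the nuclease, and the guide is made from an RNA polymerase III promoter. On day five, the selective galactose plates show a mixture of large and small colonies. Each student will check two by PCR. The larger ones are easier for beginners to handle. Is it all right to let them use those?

Most people would simply take convenient, isolated colonies and genotype them, and that is fine here. Large colonies become a bad bet when a plasmid has two GAL1 promoters, since recombination between them tends to yield fast growers with little editing. Yours has just one, so that cause is absent. Uneven sizes occur with single-copy designs as well, with no established link to editing. Let the students use whichever colonies they can lift cleanly, including the larger ones, and confirm the deletion by PCR as planned.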